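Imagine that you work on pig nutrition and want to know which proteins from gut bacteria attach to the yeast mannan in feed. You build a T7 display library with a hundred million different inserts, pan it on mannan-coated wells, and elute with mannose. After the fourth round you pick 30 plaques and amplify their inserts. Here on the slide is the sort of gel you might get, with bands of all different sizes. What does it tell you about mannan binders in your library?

Each lane is one random draw from a population that you have repeatedly filtered and regrown. Some true binders wash away, some irrelevant phage stick, and the survivors multiply at unequal rates. With carbohydrates, the overall advantage can be as modest as fifteenfold a round, although each capsid carries several copies of the protein.

Now count with me. Start at one in a hundred million and multiply by fifteen four times. You reach one in two thousand. Would thirty draws find that? Hardly ever, so the gel tells you very little. Two more rounds, though, bring you to about one in ten.

Write this down: rounds equal the log of target odds over starting odds, divided by the log of enrichment. Odds are binders divided by everything else. Tenfold enrichment would require seven rounds, so plan on eight and store each one.

Fifteen is only a lightly tested starting figure. Find yours by following a known binder diluted into insertless phage. Finally, sequence the bands that repeat and assay their proteins, because some winners won't bind mannan at all.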